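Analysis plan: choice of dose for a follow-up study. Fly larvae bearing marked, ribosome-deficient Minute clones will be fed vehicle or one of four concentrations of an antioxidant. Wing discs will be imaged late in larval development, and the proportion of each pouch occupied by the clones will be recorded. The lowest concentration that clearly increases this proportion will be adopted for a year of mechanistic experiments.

Dose selection will follow a check of coverage by sex. Minute cells take up less of the wing pouch in males, so an ineffective dose that happened to yield mostly females could be chosen on pooled data. The size and direction of the gap will be checked for this genotype and supplemented food.

One heat-shock batch will supply about 15 larvae of each sex per condition, with both sexes taken from the same vial. Coverage, defined as loser area over pouch area, will be compared between sexes at every concentration, and each concentration will be compared with vehicle within each sex. Later batches will carry their own same-sex vehicle controls, since baseline coverage varies between batches.

The apoptotic fraction of loser cells within 8 µm of the border will be a separate endpoint, because death can decline while area stays unchanged.

Should the sexes agree in both baseline and response, the dose will be read from the combined data. Should they differ, we will first try separate dose-response curves, adopt the lowest dose that beats same-sex vehicle, and run the follow-up in that sex.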